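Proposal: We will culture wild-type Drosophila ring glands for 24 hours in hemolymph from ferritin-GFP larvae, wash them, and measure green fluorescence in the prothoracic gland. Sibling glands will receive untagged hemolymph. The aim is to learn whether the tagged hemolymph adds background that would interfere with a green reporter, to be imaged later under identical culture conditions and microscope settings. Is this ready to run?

Review: Autofluorescence is the natural concern, but the sibling glands already account for it.

More interesting is the use of a lightly labelled particle with a large payload. Such particles can supply plenty of material while leaving hardly any signal, which misleads whenever darkness is taken to mean that nothing arrived. Ferritin-GFP can indeed stay invisible in this gland even though ferritin apparently provides iron. It may be too faint, at about a thousandth of tagged transferrin's label per iron atom, or the tag may impede uptake. A claim about iron supply would need rescue of starved glands with normal trafficking, with transferrin and free iron excluded.

Your question, however, is about the green light itself. Ferritin that enters unseen and ferritin that never enters both contribute no detectable background, and you are measuring at the very settings you will use later. Run the comparison as proposed, and if the groups match, proceed with the green reporter.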